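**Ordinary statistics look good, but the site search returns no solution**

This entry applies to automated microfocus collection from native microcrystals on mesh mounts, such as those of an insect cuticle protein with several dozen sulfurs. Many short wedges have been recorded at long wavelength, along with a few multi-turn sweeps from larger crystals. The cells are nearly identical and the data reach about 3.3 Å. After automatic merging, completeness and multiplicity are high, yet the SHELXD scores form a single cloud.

**Likely cause.** The merge may have lost the signal. Friedel mates differ by roughly one part in a hundred, so scaling that is adequate for mean intensities can still obscure their differences.

**Fix.** Before discarding wedges or collecting again, load all the consistently indexed, unmerged files into phenix.scale_and_merge with Friedel mates separate. Its local scaling and data set weighting are designed to preserve those differences. Set minimum_datafile_fraction below the ratio of your smallest observation count to your largest. The default of 0.30 would exclude short wedges. Retain wedges that show no anomalous correlation individually, unless they are truly non-isomorphous.

**Check.** Experience is limited to one protein with little radiation damage, so inspect the old and new merges side by side in SHELXC. Noise gives d″/σ near 0.8. Search to the resolution where it falls to about 1.3–1.4, using up to 10,000 trials, and verify outlying high scores by density modification.

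**If it persists.** Add low-dose, multi-turn sweeps from the best crystals, with the goal of several hundredfold multiplicity and an overall I/σ well past 100.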